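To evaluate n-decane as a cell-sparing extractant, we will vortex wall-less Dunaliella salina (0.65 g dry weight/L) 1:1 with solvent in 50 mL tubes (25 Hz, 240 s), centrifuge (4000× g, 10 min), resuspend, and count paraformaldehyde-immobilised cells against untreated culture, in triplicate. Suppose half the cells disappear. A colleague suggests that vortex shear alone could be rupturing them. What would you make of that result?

Shear deserves consideration because Dunaliella has no wall, but the forces are probably too small. Vortexing at 25 Hz dissipates very roughly 1 to 10 W/kg, giving smallest eddies of a few tens of micrometres and stresses of a few pascals. A flexible cell about 10 µm across mostly travels with that flow, and outright rupture would probably need stresses tens to hundreds of times higher. Some cells might lose flagella, but they would still be counted.

Mixing matters much more because it disperses decane into droplets, repeatedly bringing naked membranes against fresh solvent interface for four minutes. Decane's very low water solubility limits exposure to dissolved solvent, but does not prevent direct contact from disrupting membranes. Such damage belongs to the extraction being evaluated.

Incomplete recovery could also lower the count, since the untreated culture skips centrifugation. However, 4000× g for 10 minutes should pellet these cells well, and resuspension in the original medium avoids osmotic bursting. Losing half intact would require substantial trapping at the interface, which microscopy of that layer would reveal.

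The likeliest reading is therefore that contact with decane destroyed about half the cells, and that this procedure is not cell-sparing. Vortex shear alone is an unlikely explanation. A solvent-free tube taken through the same vortexing, spin and resuspension would check this cheaply and should retain most of its cells. Gentler or shorter contact with decane could still prove acceptable.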